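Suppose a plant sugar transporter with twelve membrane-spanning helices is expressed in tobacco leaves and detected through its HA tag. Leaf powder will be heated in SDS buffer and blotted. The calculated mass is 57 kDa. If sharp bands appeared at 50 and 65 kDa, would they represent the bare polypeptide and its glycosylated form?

Start with what sets a band's position. A gel measures mobility, which translates into mass only if the protein behaves like the markers. Multipass proteins often run fast, so a 50 kDa band could already carry glycans.

Next, the gel displays whatever preparation has made of the protein. For human HGSNAT overexpressed in HeLa cells, direct SDS extraction and heating at 65°C give mainly a discrete band, probably aggregated, about a quarter above the glycosylated monomer. For your transporter this is a risk to check, and any offset could differ.

It follows that position cannot identify either band. However, portions of one harvest start with the same glycoforms, so varying preparation provides a test. Heat one portion in SDS. Isolate membranes from another, extract overnight in cold 1% dodecyl maltoside, spin, and denature both fractions overnight in reducing SDS buffer at room temperature. Load equal tissue equivalents, including the pellet to reveal anything left unextracted.

If the harsh route builds the upper band while draining the lower, suspect aggregation. If the upper band holds steady, run a glycosidase digest beside an identically incubated no-enzyme control, and accept the glycoform reading if the bands converge.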